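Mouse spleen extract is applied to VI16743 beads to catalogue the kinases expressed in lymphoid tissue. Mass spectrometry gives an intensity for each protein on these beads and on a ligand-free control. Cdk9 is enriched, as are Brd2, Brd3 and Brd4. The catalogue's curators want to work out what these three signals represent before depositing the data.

Write each signal as background + partner-mediated capture + direct capture. Subtracting the ligand-free control removes the first term. Cdk9 binds these beads itself, so its presence cannot separate the remaining two.

Brd2 and Brd3 lack Brd4's Cdk9-recruiting motif, making that partner route unlikely for them. All three have conserved bromodomains, which can bind inhibitors without evident acetyl-lysine mimics, and diverse ligands including VI16743 enrich the trio. It follows that all three should be annotated as putative direct binders.

This is inference from enrichment. Verify that a BET inhibitor lowers their signals while selectively displacing Cdk9 leaves them intact.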